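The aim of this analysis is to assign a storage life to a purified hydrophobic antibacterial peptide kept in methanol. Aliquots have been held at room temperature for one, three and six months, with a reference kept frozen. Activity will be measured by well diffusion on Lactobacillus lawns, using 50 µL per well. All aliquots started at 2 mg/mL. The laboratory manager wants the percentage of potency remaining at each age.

Every aliquot, including the reference, will be tested from 0.01 to 100 µg in tenfold steps, followed by twofold steps to locate both ends of inhibition. Such peptides can lose their zone at ten times the optimal dose, where a plateau would be expected. An undiluted blank thus cannot prove decay, and partial decay might even enlarge a zone. Remaining potency will be 100 times the reference dose divided by the nominal aged dose giving an equal zone, using only parallel rising portions. Because support for this behavior is limited, the reference curve will test for it here.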